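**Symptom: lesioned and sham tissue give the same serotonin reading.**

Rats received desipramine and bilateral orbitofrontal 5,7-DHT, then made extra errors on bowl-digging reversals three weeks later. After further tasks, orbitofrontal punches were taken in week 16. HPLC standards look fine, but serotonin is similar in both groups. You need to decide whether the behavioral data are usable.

The usual response is to declare the lesion failed, but week 16 is too late to tell. After local infusion, orbitofrontal serotonin can go from roughly 80% depleted at three weeks to normal by three months, whereas medial prefrontal recovery is partial. Keep your rats in the analysis. Verify the procedure in a separate, identically infused cohort with its own shams, collected at week 3. For 80% power at two-sided 0.05, use 16 × (SD/difference)² + 1 rats per group, entering the early deficit. Timing evidence is limited, so pilot other doses.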